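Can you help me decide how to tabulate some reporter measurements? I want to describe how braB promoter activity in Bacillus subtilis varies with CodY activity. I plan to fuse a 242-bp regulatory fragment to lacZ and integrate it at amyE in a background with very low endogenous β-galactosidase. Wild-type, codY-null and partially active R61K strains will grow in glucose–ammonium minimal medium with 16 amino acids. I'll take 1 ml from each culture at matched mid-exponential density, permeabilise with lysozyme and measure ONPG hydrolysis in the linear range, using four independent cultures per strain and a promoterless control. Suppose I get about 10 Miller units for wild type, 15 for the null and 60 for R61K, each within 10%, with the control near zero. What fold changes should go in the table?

ONPG hydrolysis in the linear range is proportional to the β-galactosidase in the sample, and Miller units normalise that rate to reaction time, volume and culture density. With the same single-copy fusion at amyE, matched growth phase and a promoterless control near zero, ratios of Miller units give relative mean promoter activity directly.

A bulk assay cannot tell whether every cell changes a little or a subset changes a lot, and B. subtilis does have bistable genes. However, either distribution would give the same culture average, and that average is what you are tabulating. It would matter only if you claimed a level for a typical single cell, so the ratios stand.

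| Strain | Miller units | Fold change relative to wild type |
|---|---|---|
| Wild type | 10 | 1.0 |
| codY null | 15 | 1.5 |
| codY R61K | 60 | 6.0 |

You can also note that R61K is 4-fold above the null. Label the values as mean β-galactosidase activity, with the standard deviation and n = 4. If your 10% figures are independent standard deviations, the propagated spread on each ratio is roughly 14%.

The response is non-monotonic: expression is low with full CodY activity, highest with partial activity and only slightly raised without CodY. That pattern would fit CodY repressing braB directly while also repressing a second repressor of it. Keep all three rows, because the null alone would greatly understate CodY's influence.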